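When should one look for DNA synthesis in injured heart muscle? After permanent coronary ligation in adult mice, neighboring cells proliferate within a week, but the muscle cells' rare response can peak late in the second, for unknown reasons. Early labeling largely misses it. A timetable suited to prompt responders makes tardy ones appear incapable.

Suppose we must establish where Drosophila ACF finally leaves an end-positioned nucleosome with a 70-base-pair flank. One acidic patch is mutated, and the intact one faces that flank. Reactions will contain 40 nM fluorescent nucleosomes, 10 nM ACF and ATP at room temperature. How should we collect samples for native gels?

Here too we must choose when to stop looking, and whatever happens afterward will be scored as absent. Centering, like the neighboring cells' response, comes promptly. Travel onward to the far end is the late event, and missing it would make the mutant seem normal.

When nucleosomes outnumber ACF, the centered intermediate can pass for the product, since onward movement takes overnight to days, probably through slow equilibration. Therefore sample at 0, 1, 4, 16 and 60 minutes, then 4, 17, 48 and 90 hours. Run 100 nM ACF in parallel, adding 15- and 30-second points. Accept an endpoint when late samples several-fold apart in time match each other and the excess-enzyme result. If bands are still shifting, report only their direction.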